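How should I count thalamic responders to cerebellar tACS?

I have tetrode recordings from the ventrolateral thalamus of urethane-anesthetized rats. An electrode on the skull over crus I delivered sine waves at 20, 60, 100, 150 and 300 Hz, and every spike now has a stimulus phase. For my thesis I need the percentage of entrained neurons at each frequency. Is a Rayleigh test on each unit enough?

Your electrode sits over folded cortex, and your units lie downstream, where outputs from oppositely oriented Purkinje cells probably converge. Such units often fire twice per cycle, half a cycle apart. The Rayleigh test sums phase vectors, so two equal, opposite clusters look like no entrainment. Around 100 Hz, where locking tends to be strongest, most responders may have two peaks.

For each unit at each frequency, draw the phase histogram and calculate both PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))| from its N phases. The second maps opposite phases onto one angle. Base your count on whichever is larger.

For independent spikes, that maximum passes 2.3/√N by chance about 1% of the time. With several frequencies, 4.2/√N is a cautious threshold, but see whether your conclusions survive moving it. Bursts can raise the chance level, so estimate yours by rephasing spikes against unrelated, nonharmonic periods.

Report significant units with PLV2 above PLV1 as bimodal, after checking that artifact harmonics or missed spikes at both current extremes did not create the shape.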